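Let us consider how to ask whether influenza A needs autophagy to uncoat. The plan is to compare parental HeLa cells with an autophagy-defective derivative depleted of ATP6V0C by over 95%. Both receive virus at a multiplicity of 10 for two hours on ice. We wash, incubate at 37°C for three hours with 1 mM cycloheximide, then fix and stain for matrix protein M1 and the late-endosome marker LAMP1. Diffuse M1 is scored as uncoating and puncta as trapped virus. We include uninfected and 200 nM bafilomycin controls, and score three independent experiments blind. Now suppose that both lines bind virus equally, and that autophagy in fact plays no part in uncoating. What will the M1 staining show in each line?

Influenza uncoating depends on endosomal acid. Protons pass through M2 to loosen the viral core, and a pH of roughly 5 to 5.5 triggers haemagglutinin to fuse the viral and endosomal membranes. Only then can M1 disperse. The acid comes from the V-ATPase, and ATP6V0C forms most of its proton-carrying ring.

We must therefore ask whether our derivative has lost more than autophagy. With over 95% of this subunit gone, we expect its endosomes to acidify poorly. Indeed, failed acidification is why its autophagy is defective, and bafilomycin inhibits the same subunit.

We will see diffuse cytoplasmic M1 in many parental cells, but mainly puncta in the depleted line, many overlapping LAMP1. The depleted cells will resemble the bafilomycin controls, while uninfected cells show only background. This will happen despite equal binding and even though autophagy plays no part, so we could easily draw the wrong conclusion.

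To test autophagy itself, we should use ATG7 or FIP200 knockouts and confirm normal endosomal pH. Under our assumption, those cells would show diffuse M1 like their parents.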